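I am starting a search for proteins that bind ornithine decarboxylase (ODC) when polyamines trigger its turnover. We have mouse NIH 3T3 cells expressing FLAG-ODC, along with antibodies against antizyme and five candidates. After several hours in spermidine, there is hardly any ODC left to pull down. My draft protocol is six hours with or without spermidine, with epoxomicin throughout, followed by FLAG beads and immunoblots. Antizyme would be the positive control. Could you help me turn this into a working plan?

The main change I would make is to preserve ODC by harvesting earlier and leaving out epoxomicin. A proteasome inhibitor could give you excellent ODC and antizyme bands while weakening another real interaction. This has little published support and may not apply to ODC. However, an enzyme under product feedback deserves caution, since stabilizing it might change metabolites that affect binding. That explanation is unproven.

1. Add spermidine alone and sample over the first few hours, blotting pulldowns for ODC, antizyme and the candidates. Antizyme needs time to be synthesized.
2. Choose an early time with clear binding, even if ODC has started to fall. Pool more dishes if the bands are faint.
3. Compare vehicle with spermidine at that time. Lyse cold in mild detergent with ordinary protease inhibitors, using spermidine-treated untagged cells for background.
4. If resources permit, duplicate both conditions with epoxomicin, which may help some partners.
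5. Express binding as partner signal minus background, all divided by precipitated ODC.

Never discard a candidate on an epoxomicin sample alone. Test it with and without the drug in the same experiment first.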